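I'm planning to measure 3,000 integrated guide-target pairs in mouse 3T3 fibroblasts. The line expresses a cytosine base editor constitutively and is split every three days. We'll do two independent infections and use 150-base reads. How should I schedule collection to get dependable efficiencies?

Your cells will be competing while doing something that may tax them. Over generations, the least taxed leave the most descendants. After an editor is delivered with the polymer polyethylenimine, for instance, edited cells can dwindle, probably because they absorbed the most toxic polymer.

Your candidate burden is the editor itself. If weak expressers spread, late samples will understate efficiencies, although no edit reverses.

In K562 cells, editing and replicate agreement can fall from about three weeks despite high coverage. The cause is unproven, and in fibroblasts the decline is only a suspicion. Plan on days 10, 14 and 17, and check with days 3, 6, 21 and 27. Choose consecutive harvests with near-maximal editing and good agreement, then pool their reads within each replicate, leaving out any after a decline begins.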